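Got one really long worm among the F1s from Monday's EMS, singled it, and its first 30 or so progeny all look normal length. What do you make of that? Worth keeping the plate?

Keep it for now, but my bet is that it won't breed true. A fully penetrant dominant in a heterozygous F1 should make about three quarters of the progeny long, so 30 normal animals effectively excludes that, provided they are old enough to score.

That proviso matters if the EMS was only last Monday. The possibilities are:

- The progeny are too young. Lon is much easier to see in adults, so rescore a day or two after L4 beside controls of the same age.
- The F1 was mosaic or just an oddity. This is likeliest if the progeny you scored were adults. EMS damage can become fixed after fertilisation, especially when the parents were treated as adults, leaving a mutation in the hypodermis but not the germline.
- The mutation is weakly penetrant or present in only part of the germline. Either could produce a few long animals in the full brood.

Move the mother to a fresh plate daily so that her progeny stay fed and roughly staged, then score them all as adults. Single any long ones and see whether they transmit it. If there are none, single a dozen normal siblings, check one more generation, and discard the line if that is blank too.

If you want long mutants, look through the F2s from your other F1s as well, since most lon alleles are recessive. If you are after dominants in the F1, treat at about L2 next time, so that mutations can become fixed in the parent's dividing germline.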